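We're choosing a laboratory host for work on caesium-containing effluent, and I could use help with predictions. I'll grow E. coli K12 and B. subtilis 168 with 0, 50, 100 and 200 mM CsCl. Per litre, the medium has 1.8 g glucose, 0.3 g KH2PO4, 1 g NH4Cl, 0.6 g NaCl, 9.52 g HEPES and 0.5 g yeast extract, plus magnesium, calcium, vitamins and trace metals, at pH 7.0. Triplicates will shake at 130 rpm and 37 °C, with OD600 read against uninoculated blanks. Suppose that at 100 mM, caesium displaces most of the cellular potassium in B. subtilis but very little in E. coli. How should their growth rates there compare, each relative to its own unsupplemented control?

I'll start with the potassium supply. The phosphate provides 2.2 mM and the yeast extract a little more, so at 100 mM caesium outnumbers potassium by roughly 35 to 40 times, assuming the HEPES wasn't adjusted with KOH. That makes the supposed displacement plausible.

Could B. subtilis simply run on caesium? It can supply positive charge and some turgor, but ribosomes and many enzymes need potassium specifically, and the larger ion is a poor substitute. Cells have some spare potassium, so a modest loss might be tolerated, but losing most of it should slow translation and growth. E. coli, keeping its pool, largely avoids that cost.

I also wonder whether the salt itself could confuse the comparison. Adding 100 mM CsCl contributes roughly 190 mOsm/kg to a dilute medium, leaving it below ordinary LB with 10 g/l NaCl. Both organisms grow well at that osmolality, and a substantial penalty would generally need several hundred millimolar more salt. Potassium depletion could hamper osmotic adjustment in B. subtilis, but that would be part of the caesium effect. I don't see osmolality reversing the ranking, although a matched NaCl culture would measure its small contribution.

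So at 100 mM I expect B. subtilis to show a much lower growth rate relative to its own control, possibly barely growing, while E. coli retains considerably more of its normal rate. The potassium data alone don't fix the percentages. I would compare exponential-phase slopes of log OD600, and favour E. coli for growth in this medium.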